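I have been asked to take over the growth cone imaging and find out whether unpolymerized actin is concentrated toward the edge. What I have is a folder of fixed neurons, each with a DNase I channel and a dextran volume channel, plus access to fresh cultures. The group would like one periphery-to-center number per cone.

The number itself is easy: R = DNase I/dextran, then E = R(periphery)/R(center). But what else is in my numerator? Pointed ends and mitochondria bind the probe too. Blocking it with G-actin would suppress monomer and filament-end staining together, so I need to separate them by solubility.

That means new sister groups, about a dozen cones each, repeated across cultures. I will fix one first. The other gets 3–5 minutes alive in 1% Triton X-100, in osmotically matched stabilizing buffer with phalloidin and taxol, then one wash and fixative. After identical staining, imaging, and background subtraction, I take f = extracted mean / fixed-first mean for each region, using DNase I alone because the dextran will be gone.

My instinct says peripheral filaments will fake an enrichment, and a higher peripheral f would support that worry. Yet central mitochondria add stain while excluding dextran, so E is more likely too low. Support for that is slim, and my own f must settle it. I will hand over E with both fractions beside it.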